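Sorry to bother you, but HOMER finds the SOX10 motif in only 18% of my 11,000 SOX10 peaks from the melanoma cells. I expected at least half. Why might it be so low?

The likeliest explanation is that 18% reflects one strict motif definition. SOX10 binds short, degenerate sites, both singly and as a dimer with variable spacing, so a single HOMER matrix misses many real ones. Check the background percentage and the other SOX hits, then count peaks containing any monomer or dimer match using annotatePeaks.pl. Use 200 bp windows centred on summits, since peak midpoints can miss the binding site.

Next, rank the peaks by strength and plot motif frequency in bins of 1,000. If it starts near half and falls steeply, weak peaks are diluting the result, and an IDR set with blacklisted regions removed should help. You can also split peaks by overlap with DNase or ATAC data from similar melanoma cells, since calls outside open chromatin are often false. SOX proteins can bind closed chromatin, though, so set that group aside only if it lacks central motif enrichment. If strong peaks lack the motif, analyse promoters and distal sites separately. Active promoters often give nonspecific ChIP signal, whereas enhancers with MITF or other partner motifs could reflect indirect recruitment.

A SOX motif that is well enriched over background and sharply centred on summits would be enough for me to carry on. If even the best peaks show neither feature, test several by ChIP-qPCR after SOX10 knockdown or with a second antibody.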